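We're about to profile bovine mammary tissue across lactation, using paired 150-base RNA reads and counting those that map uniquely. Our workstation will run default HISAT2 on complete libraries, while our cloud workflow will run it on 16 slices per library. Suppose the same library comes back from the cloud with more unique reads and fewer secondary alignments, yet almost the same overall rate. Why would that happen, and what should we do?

That pattern is a known result of slicing HISAT2's input: some reads given several locations in a complete run are given only one. In deep human libraries with paired reads of about 100 bases, version 2.1.0 reports 1–2% more unique reads and as much as a tenth or so fewer secondary alignments across roughly 8–32 slices. The overall rate is nearly unchanged. Those sizes may not carry over to cattle or your longer reads.

The reason is less settled. HISAT2 does remember splice junctions from earlier reads, so each slice learns a different set. Perhaps slices miss real junctions that would have offered a second location. Or perhaps a complete run collects spurious junctions that make well-placed reads look ambiguous. These ideas are untested and favour opposite outputs, so don't assume that either machine has the better answer.

Here is how I would proceed.

1. Give both systems the same HISAT2 version, index, options and threads per process.

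2. Put one ordinary library through the 16-slice workflow, and align it complete twice so that you know how much a simple rerun varies.

3. Compare unique reads, secondary alignments and coordinates, then concentrate on the expression values for your lactation analysis. This establishes whether slicing affects your work, though it cannot choose between the explanations.

4. Keep slicing comparable libraries if the changes resemble rerun variation or are too small to influence your findings.

5. Otherwise, since both ideas involve learned junctions, switch that learning off with `--no-temp-splicesite` and hand every run the same reliable bovine junction list. It has yet to be shown that this works, so go through the comparison again.

6. Look at spliced reads alongside the default complete run, because both modified runs might omit junctions the list lacks.

If you still have a gap that matters, or lose junctions you depend on, process every library complete with default settings.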